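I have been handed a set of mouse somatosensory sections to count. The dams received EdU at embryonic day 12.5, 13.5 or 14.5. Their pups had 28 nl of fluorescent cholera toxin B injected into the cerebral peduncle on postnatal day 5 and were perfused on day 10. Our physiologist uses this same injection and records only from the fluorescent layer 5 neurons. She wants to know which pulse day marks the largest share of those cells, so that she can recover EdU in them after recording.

My first thought is to count EdU among the traced cells and compare pulse days. Is there any reason that would mislead her?

Small peduncle injections sample birth dates unevenly. They mostly label neurons born at E13.5 and miss nearly all of the E12.5 cohort. That causes trouble when someone calls the untraced cells intra-telencephalic, because the earliest neurons then join that class without evidence and the birth order can appear reversed. For that question I would want the corpus callosum saturated with tracer on day 5, before pruning, to identify the class positively.

But she records only from fluorescent cells, labeled exactly as these were. The traced population is the very population she cares about, and I will assign no identity to anything outside it. The ordinary count is right, and it needs no further surgery.

1. I will verify that each deposit lies in the peduncle and exclude misplaced injections.
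2. I will code the slides to hide the pulse day, then choose matched, evenly spaced somatosensory sections on the injected side.
3. I will outline layer 5 and mark tracer-filled cell bodies with the EdU channel switched off.
4. I will score their nuclei using one EdU threshold fixed beforehand, checking in single optical planes that each nucleus belongs to the traced cell.
5. For each pup, I will divide the number of cells carrying both EdU and tracer by all traced layer 5 cells counted.
6. I will average within litters, since each dam received one pulse, and compare the three days with the spread between litters shown.

I expect E13.5 to give the largest share, although the counts will decide. The fractions need not sum to one, because brief pulses miss cells dividing between them. I will send her the best day and describe the result as applying to layer 5 neurons labeled by this injection.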